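Infrared analysis of precipitated cellulose is meant to show how much polymer has been grafted onto it. When the reaction includes a crosslinker, however, separate polymer particles become trapped in the precipitate, survive washing and inflate the signal. In general, whatever survives cleanup and gives the same signal gets counted as product.

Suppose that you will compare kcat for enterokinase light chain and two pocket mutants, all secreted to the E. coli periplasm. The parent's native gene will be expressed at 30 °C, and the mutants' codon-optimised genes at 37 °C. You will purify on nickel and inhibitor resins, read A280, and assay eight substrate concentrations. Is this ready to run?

Again, a cleanup is trusted to leave only the target, so any similar survivor inflates its amount.

| Cellulose | Enzyme |
|---|---|
| Grafted polymer | Fully active molecules |
| Trapped particles | Impaired molecules, probably misfolded |
| Washing | Affinity purification |
| Infrared band | A280 |

Overcounting enzyme lowers apparent kcat, so uneven preparation quality could pass for a mutational effect. The chemist can spin out the particles before precipitation, but you have no assured way to remove impaired enzyme.

Revise the plan. Codon usage and expression temperature can change this enzyme's apparent kcat three- to fivefold with no mutation, even after inhibitor resin. Remake both mutants in the parent's gene. Test the parent at 30 and 37 °C, and adopt the temperature giving higher specific activity for all three. Compare independent preparations, titrating active sites where possible.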